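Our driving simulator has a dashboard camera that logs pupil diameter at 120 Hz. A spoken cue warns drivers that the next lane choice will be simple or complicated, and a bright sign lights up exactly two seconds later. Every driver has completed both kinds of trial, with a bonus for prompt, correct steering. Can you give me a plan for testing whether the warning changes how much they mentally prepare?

Use each driver's rate of pupil widening. Preparation probably builds only as the sign becomes due, so the delayed pupil response may leave mean diameter against a pre-warning baseline almost unchanged.

Average the cleaned traces by driver and warning, regress diameter on time, and compare the paired slopes. Fit from roughly 700 ms before the sign until 200 ms after it. The usual 300 ms endpoint risks catching your sign's light reflex. Faster widening suggests more preparation. This interval is provisional for driving, so vary it slightly and check that the difference keeps its direction.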